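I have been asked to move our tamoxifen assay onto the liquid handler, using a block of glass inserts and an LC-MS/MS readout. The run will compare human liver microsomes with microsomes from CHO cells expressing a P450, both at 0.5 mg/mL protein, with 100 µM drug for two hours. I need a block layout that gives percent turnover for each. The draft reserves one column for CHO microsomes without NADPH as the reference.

I will give each preparation its own no-NADPH inserts, handled exactly like its reactions, and add a microsome-free blank. At this dose, about half the tamoxifen goes missing from liver microsomes without any cofactor, while CHO microsomes lose much less. That happens in glass at equal protein, and a better detector cannot correct it. The draft's CHO column could generate my entire liver turnover.

The worksheet will calculate, within each preparation, percent depleted = 100 × (parent without NADPH − parent with NADPH) / parent added. Differences inside replicate scatter get marked unresolved. Others already pair their controls like this, though without a direct comparison against sharing. Pairing will not stop the loss, so I will export measured concentrations beside nominal ones.

To free up positions later, I would run both preparations in triplicate without NADPH through the full robot routine, measuring starting and final parent against the same dose in extraction solvent. Both the gap and the scatter would have to be small beside the depletion I need to detect. Until then, the block gets two control columns.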